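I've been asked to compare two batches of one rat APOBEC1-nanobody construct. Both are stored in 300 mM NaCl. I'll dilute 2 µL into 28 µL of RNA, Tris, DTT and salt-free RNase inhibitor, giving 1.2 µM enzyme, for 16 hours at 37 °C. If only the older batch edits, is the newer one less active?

That storage buffer makes me pause, since an abundant additive can hinder what it should support, as citrate-phosphate delays yeast growth at neutral pH for unknown reasons. This fusion can be silenced by 75 mM NaCl, or by cooling to 25 °C, hence the use of cold saline as a temporary brake. Findings differ among labs, so saltier reactions need checking.

However, the salt must still be concentrated in the reaction. Mine is 300 × 2/30, or 20 mM, and at 37 °C that is just where roughly 25% editing is expected. I'll run the comparison unchanged, and read a blank from the newer batch as lower activity.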